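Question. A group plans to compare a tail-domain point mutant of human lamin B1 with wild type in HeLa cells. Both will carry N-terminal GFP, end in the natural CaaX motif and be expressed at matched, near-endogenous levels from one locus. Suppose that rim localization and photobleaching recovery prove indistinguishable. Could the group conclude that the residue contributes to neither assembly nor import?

Model answer. Overexpression might be expected to blur a difference, but levels here are matched and near normal.

The real weakness is that one mechanism is perturbed while only a shared endpoint is observed. Any parallel mechanism can sustain that endpoint and make the first seem needless. Nerves lacking two ion channels, for instance, still release a peptide under concentrated lidocaine, through a separate route, although at a lower concentration those channels are essential.

Lamin B1's parallel mechanism is membrane attachment by its farnesylated CaaX motif. This could retain and immobilize a defective protein, producing two false negatives with one origin. It does so for a fly lamin mutant, which justifies suspicion in the human protein.

The group could say only that no difference was detected with the anchor present. To go further, it should block farnesylation in both wild type and mutant by changing the motif's cysteine to serine. It should then repeat localization, on about 200 cells per construct at 24 and 48 hours, and photobleaching in matched compartments. A concealed defect should appear as greater cytoplasmic signal or mobility than in nonfarnesylated wild type.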